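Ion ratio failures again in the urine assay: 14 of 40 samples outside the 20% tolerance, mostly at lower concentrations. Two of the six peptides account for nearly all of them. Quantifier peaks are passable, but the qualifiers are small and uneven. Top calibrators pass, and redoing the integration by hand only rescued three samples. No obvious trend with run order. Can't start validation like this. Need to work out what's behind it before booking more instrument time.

Most likely the qualifiers for those two peptides are running out of ions. Small, uneven peaks, failures at low concentration and passing top calibrators all fit, and reintegration can't repair poor counting statistics. Urine interference or suppression comes second.

I can separate these with existing data by plotting signed ratio error against qualifier area for samples and calibrators. Scatter widening in both directions at low area means weak signal. A consistent bias, especially with shoulders or shifted apexes, suggests interference. If low solvent standards pass but comparable urines fail, matrix is implicated, and reduced internal standard areas, if available, would point to suppression.

For weak signal, I'll look for stronger qualifiers or sum several clean fragments, which only needs reprocessing if I have full MS2 spectra. Next comes tighter scheduling, two to three times the dwell or fill time, and collision energy tuning. If these are short 2+ peptides ending in arginine on a Q Exactive Plus, I'll step up from the minimum direct CE of 10, since they overfragment easily and often do best at 10 to 12. Interference needs a different fragment or a shallower gradient, and suppression needs better SPE cleanup.

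Then I'll book one short session to run five replicates of low, middle and high urine pools, plus six individual low urines. If those still fail, I'll concentrate more urine, replace the two peptides or raise their quantification limits to where the ratios hold, and settle that before validation.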